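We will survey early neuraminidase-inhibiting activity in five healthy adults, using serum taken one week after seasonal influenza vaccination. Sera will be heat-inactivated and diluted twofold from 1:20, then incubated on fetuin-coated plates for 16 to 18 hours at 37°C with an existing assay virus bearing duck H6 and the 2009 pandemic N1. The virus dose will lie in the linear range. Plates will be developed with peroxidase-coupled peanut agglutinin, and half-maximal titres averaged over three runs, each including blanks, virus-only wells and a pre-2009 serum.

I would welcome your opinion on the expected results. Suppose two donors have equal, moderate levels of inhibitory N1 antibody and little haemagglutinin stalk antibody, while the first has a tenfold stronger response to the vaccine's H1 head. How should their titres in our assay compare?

Your signal begins when viral N1 removes sialic acid from fetuin, exposing galactose for peanut agglutinin to bind. Serum and virus are washed away before development, so an antibody affects the titre by reducing cleavage during the overnight incubation. Heat inactivation largely preserves the IgG responsible, and should treat both donors' N1 antibodies alike.

The main question is where the first donor's extra H1 antibody goes. Antibody bound to haemagglutinin can hinder the virion's attachment to fetuin or crowd neighbouring neuraminidase, mimicking true inhibition. To do so here, however, it must bind H6. The H1 and H6 heads are antigenically very different, and the vaccine's head response is overwhelmingly subtype-specific. A rare cross-reactive clone would have to rival the donor's moderate N1 activity to shift the titre by even one dilution, which is unlikely. Nearly all that extra antibody should stay in solution and leave with the wash. The stalk is conserved between these group 1 subtypes and is the more credible route to interference, but you have specified little stalk antibody in either donor.

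Serum also contains sialylated glycoproteins that can compete with fetuin or inhibit nonspecifically. After heat inactivation, any remaining effect should be mostly confined to the lowest dilutions, below a moderate endpoint, and it has no reason to track the H1 response. Your pre-2009 serum gives some indication of this background, although it may contain cross-reactive N1 antibody and need not be wholly negative.

I would expect the two donors to have about the same titre, within the assay's usual variation of roughly twofold. The tenfold difference in H1 head response should not carry through, since avoiding that interference is the purpose of the mismatched H6. Your design is suitable for this comparison as it stands.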